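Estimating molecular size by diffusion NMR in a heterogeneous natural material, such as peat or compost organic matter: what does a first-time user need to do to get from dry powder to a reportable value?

I'd extract the soluble fraction, measure its diffusion against an internal reference, and report an apparent hydrodynamic radius. That value describes only the extract, which may be a small part of your powder.

1. Shake 1 g with 10 to 20 mL of 0.1 M NaOH overnight under nitrogen. Use water instead if your interest is the mobile organic matter.
2. Centrifuge, pass through acid-form cation exchange resin to remove sodium and line-broadening metals, and freeze-dry. Record the yield, ideally as carbon.
3. Dissolve 2 to 3 mg in 0.6 mL of D2O with a little NaOD. Keep pH and salt constant between samples, since both affect aggregation. Centrifuge and add a trace of dioxane as the reference.
4. Equilibrate at 25 °C for 15 minutes with spinning off, and check an ordinary proton spectrum.
5. Run a bipolar stimulated echo sequence (ledbpgp2s on Bruker). Start with a 100 to 200 ms diffusion time, 2 to 4 ms total gradient duration, 16 to 32 gradient steps, 64 to 256 scans and a 3 to 5 s delay. Adjust until the broad signals fall to 5 to 10% at the strongest gradient.
6. Fit the aromatic, carbohydrate and aliphatic integrals separately to the Stejskal-Tanner equation, excluding sharp peaks. Dioxane overlaps the carbohydrates, so subtract its local background. Curvature in log intensity against gradient squared indicates a spread of sizes, best reported as a range.
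7. Divide dioxane's diffusion coefficient by your sample's and multiply by 0.212 nm to get the radius. Viscosity cancels out.

Before trusting it, repeat at a longer diffusion time. Faster apparent diffusion suggests convection, which a 3 mm tube or double stimulated echo reduces. Also halve the concentration, since a smaller radius points to aggregation.

Report the mean and spread of three extractions, with yield, concentration, pH and temperature. Large components relax quickly and are undercounted, so size exclusion chromatography is a useful cross-check. If you need molecular weight, calibrate with polystyrene sulfonates and call it an equivalent mass.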